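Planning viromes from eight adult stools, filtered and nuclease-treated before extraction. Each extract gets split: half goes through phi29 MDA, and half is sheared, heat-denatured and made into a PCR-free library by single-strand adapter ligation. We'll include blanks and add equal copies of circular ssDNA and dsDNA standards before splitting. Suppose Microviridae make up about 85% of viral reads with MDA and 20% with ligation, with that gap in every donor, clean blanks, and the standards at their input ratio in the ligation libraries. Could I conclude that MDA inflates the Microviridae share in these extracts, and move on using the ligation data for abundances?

Going from 20% to 85% moves the odds of a viral read being Microviridae from 0.25 to about 5.7, a relative enrichment of roughly 23-fold. That is plausible for phi29, which can travel around a 5 kb circle in minutes and keep going, while on a linear template it runs off the end. Any competing explanation has to produce an effect of that size in all eight donors.

Donor composition, filtration, nuclease treatment and extraction cannot do it, because both halves share them. Counting error is tiny beside a 65-point gap with even a few thousand viral reads. Reagent contamination would have to supply most of the viral reads in the MDA libraries while leaving the blanks clean, which is hard to credit.

The serious alternative is that ligation loses small single-stranded circles, perhaps because they resist shearing and offer no ends for the adapters. For 85% to be the true share, that route would have to recover them at only about 4% of the efficiency of everything else. Your circular ssDNA standard faces the same need to be opened, ligated and retained through cleanup, and it comes back at its input ratio to the dsDNA standard. Differences in sequence or size might make it an imperfect mimic, but are very unlikely to conceal a 23-fold loss. Even the distinction between counting strands and counting duplex molecules is worth only a factor of two.

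What the ligation reads measure is approximately the share of DNA in the extract, so longer genomes contribute more reads per copy, as in any shotgun library. Standards added after extraction do not tell you how efficiently different virions were recovered from stool, but you have confined your claim to these extracts, and that is the comparison your design controls.

So yes, with those results you could conclude that MDA inflates the Microviridae share in these extracts, and go ahead with the ligation data for relative abundances without another validation experiment.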